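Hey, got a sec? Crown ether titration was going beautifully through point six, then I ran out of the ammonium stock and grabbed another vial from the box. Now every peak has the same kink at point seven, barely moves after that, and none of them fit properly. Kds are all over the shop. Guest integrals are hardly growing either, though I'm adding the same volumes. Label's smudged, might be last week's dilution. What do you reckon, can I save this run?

Yes, probably. That second vial is almost certainly the dilution: the guest integrals are barely growing, so you're adding much less than the fit assumes, and every peak kinks at the same point.

- Fit points one to six on their own, with one Kd shared across the peaks. If they reach roughly 80% bound, you may already have your answer.
- Recover the later points by integrating a guest peak against a crown peak to get the true ratio, then refit, allowing for any dilution of the crown. Use a CH signal if your guest has one, since NH integrals suffer from exchange. Points one to six will calibrate the ratio if the settings were unchanged.
- If you only have NH signals, measure the vial against a weighed standard in a separate tube, using acidified DMSO-d6 to slow exchange and a long relaxation delay. Your notebook entry for last week's dilution makes a handy cross-check.

If you still have the tube, make fresh stock and carry on from the corrected concentration, because the later points will be bunched together and you'll want the top of the curve.

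The kink should vanish once the concentrations are right. If it doesn't, the vial may have held wet solvent or a different salt, and I'd rerun with one stock big enough for the whole titration.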